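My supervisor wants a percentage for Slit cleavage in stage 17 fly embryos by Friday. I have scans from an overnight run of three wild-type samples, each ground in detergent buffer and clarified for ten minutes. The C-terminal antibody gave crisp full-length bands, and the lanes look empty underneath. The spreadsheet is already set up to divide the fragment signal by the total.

That formula would return zero even if abundant fragment had gone out with the pellet, so I'll withhold the percentage until both forms are comparably recovered and detected.

Some labs see this fragment at 80 kDa directly, while others need collagenase and find 40 kDa. Nobody knows why, so I must check ours. I'll reexamine both regions and reprobe for the roughly 150 kDa N-terminal product. Then I'll dissociate fresh embryos, test matrix release with and without collagenase, and blot the medium and insoluble material too. For now, I can only report "not detected under our extraction conditions."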